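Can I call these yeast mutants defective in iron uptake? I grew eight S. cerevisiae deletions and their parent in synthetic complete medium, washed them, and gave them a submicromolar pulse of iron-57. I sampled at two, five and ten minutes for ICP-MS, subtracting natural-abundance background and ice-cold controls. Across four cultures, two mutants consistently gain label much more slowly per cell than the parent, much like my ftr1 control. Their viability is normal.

Yes, that reading is sound. Uptake defects can hide when you measure total iron accumulated during growth in sufficient medium, and there raised molybdenum may help to flag them. Your short isotope pulse measures the entry rate directly, so maintenance of the total pool cannot conceal the defect. Fit background-corrected iron-57 per cell against time, check linearity, and compare slopes with the parent using independent cultures as replicates, correcting for eight comparisons. Report the two as having reduced uptake under these conditions, and complement the deletions to confirm the genes responsible.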